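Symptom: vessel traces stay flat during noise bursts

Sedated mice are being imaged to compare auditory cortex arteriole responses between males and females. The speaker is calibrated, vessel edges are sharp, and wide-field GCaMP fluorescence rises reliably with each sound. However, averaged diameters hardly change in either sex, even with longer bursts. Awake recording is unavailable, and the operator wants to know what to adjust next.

Nearly normal wide-field calcium activity can coexist with almost no arteriolar dilation when the sedative is chlorprothixene. Prolonging the sound will not help. Check the drug record, and if it was given, run a fresh session without it, using only about 1% isoflurane. Let resting diameter stabilise and look for a later peak of undiminished or greater size. Keep below approximately 1.5%, as higher doses reportedly dampen responses. This explanation has limited support and findings vary by lab, so accept the fix only when sound trials clearly outstrip silent ones.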